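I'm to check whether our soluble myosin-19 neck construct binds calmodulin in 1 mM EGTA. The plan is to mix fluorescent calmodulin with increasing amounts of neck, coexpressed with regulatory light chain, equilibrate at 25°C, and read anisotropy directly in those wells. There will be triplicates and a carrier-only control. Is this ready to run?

This involves a possibly short-lived association, the kind that vanishes when a complex is parted from its free components. Myosin-19 pulldowns in EGTA can retain just the regulatory chain, probably because calmodulin rinses off. That is why they need a calcium counterpart and add-back titrations, before anyone slows the motor with too much of the wrong chain.

But for calmodulin to be washed out, something has to carry it away. Here I read the very mixture that I equilibrate. Any molecule that dissociates stays in the well and can rebind, so fast exchange doesn't deplete the bound population before measurement.

It's ready. I'll run the series in EGTA as written and compare it with the carrier control.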